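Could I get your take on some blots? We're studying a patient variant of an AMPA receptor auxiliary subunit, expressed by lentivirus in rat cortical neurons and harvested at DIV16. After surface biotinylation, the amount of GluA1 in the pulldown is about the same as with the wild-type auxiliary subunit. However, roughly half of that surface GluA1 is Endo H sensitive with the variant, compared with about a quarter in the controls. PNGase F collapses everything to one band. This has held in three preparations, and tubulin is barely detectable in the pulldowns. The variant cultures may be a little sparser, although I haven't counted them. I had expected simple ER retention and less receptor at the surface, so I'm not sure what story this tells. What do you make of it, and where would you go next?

My leading interpretation is that the variant changes how GluA1 is processed on its way to the surface, while leaving the amount there intact. Endo H sensitivity reports immature glycans, and neurons do put such receptors on their surface, as your controls show. The variant could send more receptor around the Golgi, or alter glycan processing as the complex passes through it. These blots can't distinguish those routes, and slower removal of the immature surface form could look the same.

The main alternative is an indirect culture effect, because sparser cultures can differ in activity, which influences receptor processing. Contamination with ER receptor from damaged cells is less likely given your tubulin result.

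I'd start with the material you have. Probe the pulldowns for BiP or calnexin, and digest the inputs with Endo H. An unchanged input would suggest selective delivery or stability at the surface, while a larger immature pool would leave room for partial ER retention. Compare auxiliary subunit expression too. In the next preparation, count NeuN-positive cells and plate wild type at 100, 75 and 50% density. If sparse wild type reproduces the shift, sort out survival and viral dose first.

If the effect holds, test the route. Block existing surface amines with sulfo-NHS-acetate, allow four to six hours of delivery with or without brefeldin A at about 5 µg/ml, then biotinylate and digest. Include a time-zero sample to verify blocking. Continued arrival of sensitive GluA1 while resistant GluA1 stops would support bypass. Loss of both is less decisive, since some bypass traffic is also brefeldin sensitive. If delivery matches wild type, use a biotin chase to compare turnover.

I'd also record desensitization and the kainate to glutamate response ratio. Normal surface abundance can hide altered gating or auxiliary subunit association, which may matter most for the patient.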